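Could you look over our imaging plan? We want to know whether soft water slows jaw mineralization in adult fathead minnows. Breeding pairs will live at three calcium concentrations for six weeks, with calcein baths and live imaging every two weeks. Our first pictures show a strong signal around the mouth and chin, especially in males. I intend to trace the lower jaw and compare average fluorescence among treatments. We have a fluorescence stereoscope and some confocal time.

Find out first how much of that chin signal lies in the skin. Breeding male fatheads grow keratinized nuptial tubercles on the snout and can have them on the chin. In zebrafish, dead tubercle caps take up calcein, lose it within a day when shed, and become stainable again in 7–14 days. I would not assume that schedule in minnows, but a traced jaw could be reporting breeding condition. Baseline subtraction cannot remove a contribution that keeps changing.

1. Stain a few spare adults and examine cryosections for label in caps and bone. Follow others daily through spawning to learn whether surface staining comes and goes.
2. At every session, photograph each anesthetized fish from beneath and in profile, under reflected light and fluorescence. Chart all tubercles, and inspect females too.
3. Use the confocal wherever it reaches bone. Scan from the surface into the dentary at about one Airy unit, with unchanging settings and a reflection channel.
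4. Most importantly, view each stack in cross-section and erase the epidermis, including its cones, before any projection. Judge the boundary by anatomy each time. Then choose a bone region by landmarks, preferably with no cones shading it.
5. If you must use the stereoscope, merge each animal's charts from all dates. Reject every charted area, fluorescent or not, out to where its glow ends. Keep background samples clear of it too.
6. Image a fluorescent standard and calculate F = (mean bone − mean background) / mean standard. Uptake is the increase in F across each bath.
7. Log spawning and measure the tubercles separately. Recheck any bone value that follows them, collapses on one side, or dips and recovers.

This plan is reasoned from anatomy, and the size of the error is unknown. Compare pilot results with and without exclusion, and confirm any calcium effect by micro-CT.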